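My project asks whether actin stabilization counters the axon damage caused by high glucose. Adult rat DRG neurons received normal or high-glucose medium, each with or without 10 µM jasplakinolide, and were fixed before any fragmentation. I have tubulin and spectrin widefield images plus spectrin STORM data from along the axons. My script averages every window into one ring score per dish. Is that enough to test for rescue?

One average could disguise two different injuries. Spectrin can lose order while staying present, as after NGF withdrawal, whereas your jasplakinolide dose can clear occasional stretches while leaving the remainder periodic.

Have the script return coverage (tubulin centerline length containing spectrin divided by its full length) alongside ring amplitude (autocorrelation at 190 nm less that at 95 nm). Run the latter with empty windows both included and excluded. Restrict comparisons to distal shafts, because proximal ones may score badly without injury. This guidance rests on limited mouse evidence, so test both tendencies in your normal-glucose dishes.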